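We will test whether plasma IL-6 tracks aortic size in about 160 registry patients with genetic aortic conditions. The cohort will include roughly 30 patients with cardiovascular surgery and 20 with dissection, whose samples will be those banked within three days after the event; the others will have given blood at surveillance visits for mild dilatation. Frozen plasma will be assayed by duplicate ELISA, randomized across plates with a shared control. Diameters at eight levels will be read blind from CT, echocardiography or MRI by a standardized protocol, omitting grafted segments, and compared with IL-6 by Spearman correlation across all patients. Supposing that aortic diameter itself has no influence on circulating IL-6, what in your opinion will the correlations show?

Let's draw IL-6 against diameter and ask what else differs between the points. We have about 110 people sampled at routine visits with mild dilatation, and 50 sampled within three days of surgery or dissection. Both events commonly raise IL-6 tenfold or more, so those 50 will occupy most of the top ranks. They are also likely to have wider aortas, since enlargement prompts surgery and dissection expands the affected segments. We get two clouds, lower left and upper right, even with no slope inside either.

Is that enough to matter? With 160 patients, a correlation of about 0.16 reaches nominal significance. With 31% of patients in the acute group, complete separation on both variables would give roughly 0.64, so even partial separation in diameter clears the threshold.

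We might hope that omitting grafts cancels this. It does remove many of the largest root and ascending measurements, weakening the effect there, but dissected and other diseased native segments remain paired with acute IL-6 values. Randomized plates and blinded reading cannot help, because the elevation is really in the blood, and ranking preserves the separation.

We should therefore expect positive correlations at several levels, roughly 0.2 to 0.4, probably clearest in the arch and descending aorta and less consistent where grafts are common. They would reflect recent injury despite diameter having no effect. We should make the 110 surveillance patients the primary analysis, where we expect correlations near zero, and analyze the others separately or use samples taken months after recovery.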